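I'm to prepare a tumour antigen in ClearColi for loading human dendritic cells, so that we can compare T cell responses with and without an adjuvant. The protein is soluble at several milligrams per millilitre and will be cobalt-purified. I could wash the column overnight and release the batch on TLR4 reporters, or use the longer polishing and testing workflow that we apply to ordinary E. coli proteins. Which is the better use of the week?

Precipitation would be most people's first fear, but this antigen dissolves well above any concentration I need.

The first option does rest on a single silence, though. If a readout has conditions of its own, silence may mean only that they weren't met. Motor proteins can cover a microtubule and give little diffraction signal, because that signal needs them to be neatly aligned too.

My readout's condition is that the impurity must trigger TLR4. Other stimulants, probably lipoproteins, can survive overnight washing of ClearColi protein and partly mature dendritic cells. My adjuvant-free arm could then contain an adjuvant, making the antigen look more effective alone than it is.

I'll choose the longer workflow for its polymyxin B resin, which sharply lowers this activity even in TLR4-negative preparations. That means protein at 1 mg/ml, 200 µl of washed resin per milligram, and 8 hours of mixing at room temperature. Removal may be incomplete, so I'll titrate equal amounts of treated and untreated antigen on THP-1 reporters given extra TLR4, MD2 and CD14. A strong synthetic lipopeptide response won't justify using a plainer line, as these contaminants probably need CD14 to register fully. Anything above buffer at my loading dose goes onto fresh resin.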